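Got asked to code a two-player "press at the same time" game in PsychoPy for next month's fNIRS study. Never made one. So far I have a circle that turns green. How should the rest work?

Have both players press once after the circle turns green, and give them a shared point if their presses are close enough. Show a gray circle for a random 0.6 to 1.5 seconds, turn it green until both respond or six seconds pass, then show four seconds of feedback and two seconds of blank screen. Feedback should give the score and who was faster, so they can adjust.

A common rule awards a point when the reaction times differ by less than their sum divided by eight, and deducts one otherwise. That rewards slowing down, so inspect raw gaps too. Players can also win without coordinating by both reacting as fast as possible. Unless you're replicating exactly, set A = (exp(RT) - 1)/2.5 for each RT below 1.6 seconds and A = RT otherwise, then award the point if abs(RT1 - RT2) < (A1 + A2)/8. Tell players that responding fast makes it harder, without revealing the formula or breakpoint. How well racing pays varies, so pilot racing against coordinating, scored under both rules.

Run five practice trials, then two blocks of 20, with at least 30 seconds of rest around each. Add matching control blocks where they race each other, and confirm the design with the study lead.

Use one Keyboard object from psychtoolbox-backed psychopy.hardware.keyboard, with Z and M as the keys. Reset its clock and clear events on the green frame using win.callOnFlip. Keep each player's first press, and in Builder untick "Force end of Routine," or you'll lose the slower response. Log both times, early presses and misses.

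Send block and cue markers to both fNIRS recordings, and test them on the real equipment a week early.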